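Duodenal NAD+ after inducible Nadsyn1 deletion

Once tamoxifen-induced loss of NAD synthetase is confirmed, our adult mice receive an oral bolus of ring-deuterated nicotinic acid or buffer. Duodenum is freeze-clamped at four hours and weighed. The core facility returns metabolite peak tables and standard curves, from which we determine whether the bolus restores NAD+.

Ordinarily we would score deuterated NAD+, but that misses synthesis in which BST1 switches nicotinic acid riboside's labeled base for native nicotinamide.

1. Calculate absolute NAD+ per tissue mass, including M+0, because this bypass yields unlabeled product.
2. Estimate mean(bolus) − mean(buffer), with confidence intervals, for total, labeled and unlabeled NAD+. A higher total counts as a response even without deuterium.
3. Assign the route last. Matching total and unlabeled gains suggest exchange when labeled nicotinic acid riboside and unlabeled nicotinamide riboside also climb. Without them, decreased consumption could be responsible.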